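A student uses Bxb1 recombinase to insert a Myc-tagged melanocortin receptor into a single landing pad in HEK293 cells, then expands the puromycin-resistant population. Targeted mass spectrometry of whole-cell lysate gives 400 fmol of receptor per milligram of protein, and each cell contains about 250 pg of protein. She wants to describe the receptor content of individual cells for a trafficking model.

Question 1. Staining individual cells is her most important step. Why, and how should she do it?

Answer. A common landing pad and puromycin resistance do not guarantee clone-like expression. Depending on the receptor, cells may range from undetectable to very bright, which a lysate conceals. She should run anti-Myc flow cytometry against parental cells, permeabilising both because mass spectrometry counted total receptor.

Question 2. If a quarter of the cells proved negative, what would she put in the model?

Answer. The overall mean is 0.602 × 400 × 250 = 60,200. She would give a quarter of the cells approximately zero and the others a mean of m = 60,200/0.75, about 80,300. For lognormal expressers with coefficient of variation c, she would use σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

Question 3. What can she do before the antibody arrives?

Answer. She can keep the mean at 60,200 while crossing negative fractions of 0, 0.25 and 0.5 with c from 0.35 to 1.5. No typical spread is established, so these only probe sensitivity. Any prediction that shifts among them requires the measurement.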